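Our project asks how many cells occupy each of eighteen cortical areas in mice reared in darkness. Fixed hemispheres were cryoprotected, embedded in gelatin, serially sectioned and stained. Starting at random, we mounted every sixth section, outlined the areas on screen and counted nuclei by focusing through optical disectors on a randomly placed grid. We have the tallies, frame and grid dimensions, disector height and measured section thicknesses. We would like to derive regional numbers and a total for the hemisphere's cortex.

The estimate follows from the chance that any one nucleus is counted. A recovery term would be needed if the sections had been cut into small pieces, transferred and homogenized for counting in suspension. That workflow can leave sums about 25-30% low and calls for calibration against an unsectioned hemisphere. Here the areas were outlined on screen and the nuclei were counted in place, so the ordinary stereological calculation applies.

1. A nucleus must first lie in a sampled section. With every sixth section taken from a random start, this probability is ssf = 1/6.
2. It must then fall within a counting frame. That probability is asf = frame area / area of one grid cell.
3. It must also come into focus within the disector's depth. That probability is hsf = disector height / mounted section thickness. Use the measured thickness, because sections shrink after cutting. If thickness varies, weight its mean by the number of nuclei counted at each site.
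4. Multiplying these fractions gives the overall chance of being counted. An area containing N nuclei therefore has an expected tally of Q = N × ssf × asf × hsf.
5. Rearranging gives the estimate N = Q / (ssf × asf × hsf). Calculate it for every area in every mouse.
6. Add the eighteen estimates within each mouse, provided that the outlines cover the cortex without gaps or overlaps. Then average across animals.

Make the usual checks that stain penetrates the full depth, that guard zones keep the disectors clear of damaged surfaces, and that the coefficient of error is small enough for your question. Report the sampling fractions and anatomical boundaries alongside the results. The regional estimates and their sum stand as calculated, with no recovery multiplier.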